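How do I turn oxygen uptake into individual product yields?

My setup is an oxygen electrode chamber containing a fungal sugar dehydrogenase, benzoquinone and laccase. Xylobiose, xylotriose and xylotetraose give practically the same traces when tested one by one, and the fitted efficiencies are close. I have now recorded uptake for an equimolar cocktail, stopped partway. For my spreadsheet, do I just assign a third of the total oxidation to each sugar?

Your electrode cannot supply that split, because oxidizing any of the three uses the same amount of oxygen. Dividing by three assumes that sugars which behave alike separately also share the enzyme evenly. A dehydrogenase can favor longer chains in a cocktail well beyond what its constants imply. That isn't known to be general, as the evidence covers just one enzyme, but it is easy to check.

Repeat the cocktail three times under your chamber conditions, with the same amount of each enzyme per reducing end as in the solo runs. Use the trace to choose several points before the sugars run out, then withdraw and quench aliquots. Resolve the three sugars and three acids by hydrophilic interaction chromatography. With light scattering detection, fit a separate quadratic standard curve for each compound.

Those acid concentrations are the yields for your spreadsheet. Make sure each sugar and its acid still add up to the starting amount, since chain cleavage can masquerade as preference. To express the preference, take the converted fractions f and compute ln(1 − fA)/ln(1 − fB). Equal thirds are justified only if this stays near one for every pair.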